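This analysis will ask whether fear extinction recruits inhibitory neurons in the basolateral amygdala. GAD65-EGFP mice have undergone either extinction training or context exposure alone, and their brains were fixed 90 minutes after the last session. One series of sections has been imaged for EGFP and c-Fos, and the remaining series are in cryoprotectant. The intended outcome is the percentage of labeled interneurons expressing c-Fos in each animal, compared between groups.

Cell identity will be established before c-Fos is scored. In this nucleus, unlike cortex, approximately one third of the line's fluorescent cells may be principal neurons. Scoring all EGFP cells together could therefore present a change in excitatory activity as interneuron recruitment.

We will stain a reserve series for EGFP, c-Fos, CaMKII and GABA. A blinded observer will classify green cells as interneurons (GABA only), principal neurons (CaMKII only) or unresolved (both or neither). For each mouse, p will equal CaMKII-positive green cells divided by green cells examined. Because evidence for the expected fraction is limited, Slc17a7 and Gad1 in situ hybridization on further sections will check our estimate. A value near zero will prompt a review of staining and sampling.

To score 100 interneurons per mouse, we will examine at least 100/(1 − p) green cells, provisionally 150.

The primary outcome will be c-Fos-positive confirmed interneurons divided by all confirmed interneurons, with the mouse as the unit of analysis. Principal and unresolved cells will be reported separately, and a sensitivity analysis will add the unresolved cells.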